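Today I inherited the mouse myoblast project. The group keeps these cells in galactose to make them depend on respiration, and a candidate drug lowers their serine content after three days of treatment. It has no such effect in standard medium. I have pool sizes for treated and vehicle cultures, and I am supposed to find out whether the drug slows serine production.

I should spike [U-¹³C₆]glucose into the existing galactose medium on day three and extract after 10 and 30 minutes. Labeled glutamine or galactose would seem more faithful, but glutamine barely labels 3-phosphoglycerate and galactose enters glycolysis slowly. Glucose gets there quickly, and a block established over days can survive such brief exposure. If 3-phosphoglycerate labels well and equally in both groups, lower M+3 fractions in phosphoserine and serine after treatment point to impaired synthesis. The evidence for this approach is narrow, so I will check that unpulsed pools tell the same story.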